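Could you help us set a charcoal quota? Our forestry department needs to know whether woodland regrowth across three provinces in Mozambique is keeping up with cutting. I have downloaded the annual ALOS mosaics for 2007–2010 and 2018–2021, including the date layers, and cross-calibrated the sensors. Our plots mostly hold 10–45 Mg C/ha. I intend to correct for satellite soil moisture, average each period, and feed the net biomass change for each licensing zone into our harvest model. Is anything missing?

Your quota depends on a small net change, which offsets between satellite paths can overwhelm. Half a decibel over eleven years looks like roughly 1% annual backscatter change, while real regional biomass change may be a few tenths of a percent. You could license wood that never grew.

Your moisture correction may leave these offsets behind, probably partly because the provider has already adjusted the mosaics. Averaging merely dilutes them. I would let comparisons between years show which acquisitions to distrust.

1. Make 16 one-hectare change maps, one per early–late pairing, using 100 × (late − early) / (early × years elapsed) in linear power.
2. Take a window 240 km across track and 90 km along track, so that it includes several paths. Separate each map into path combinations by the number of days between acquisitions.
3. Describe each segment by its first quartile, its third quartile, and the share of wooded pixels (over 10 Mg C/ha) above the median change across all pairs. Quartiles reveal large anomalies, and the share reveals slight shifts.
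4. Flag a segment whenever one of these lies outside its 10th–90th percentile range among all segments and pairs in the window.
5. Repeat in steps of one-third of the window's width or height. Remove an area from a pair when most windows covering it flag it.
6. Average each period at full resolution, weighting each year by how many of its pairs remain at that pixel. Weight the dates identically.
7. Convert both composites to biomass and divide their difference by the local interval. Model weighted standard error against backscatter at stable sites, and carry it and calibration error into your harvest model.

Before totalling zones, confirm that path edges have faded, undisturbed sites change little and known cutting remains visible. Consider dropping any widely striped year. The advantage over moisture correction has not been quantified, so compare both on those checks, and recalculate quotas with other windows and percentiles.

Leave a safety margin, because screening cannot reveal period-wide bias and composites can miss disturbances lasting only a year or two.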